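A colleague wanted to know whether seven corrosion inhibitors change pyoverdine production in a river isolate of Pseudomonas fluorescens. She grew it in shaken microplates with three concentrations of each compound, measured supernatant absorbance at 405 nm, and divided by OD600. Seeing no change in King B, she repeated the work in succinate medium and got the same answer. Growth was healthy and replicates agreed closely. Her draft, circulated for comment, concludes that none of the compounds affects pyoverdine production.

The conclusion is broader than the data allow, because every culture grew in a microplate. Pyoverdine production depends partly on oxygenation, and wells can be short of oxygen despite shaking. When the controls are already restricted, an inhibitor may make no visible difference, even if it would remove a quarter or more of production in a flask. Neither a second medium nor close replicates tests that possibility. I recommend the following check.

1. Grow 5 mL cultures in 50 mL Erlenmeyer flasks at about 180 rpm, using the same succinate medium. The shallow fill matters most, since a fuller flask may also be poorly aerated.
2. Include all seven compounds, each at the highest screened concentration that left growth normal. The flat results give no basis for choosing among them.
3. Run plates at the same time with matching inoculum, medium, solvent and temperature. Give each format its own solvent controls and at least three biological replicates. Use growth curves to sample comparable phases.
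4. Read supernatant A405, subtract compound-only blanks to allow for scattering by undissolved material, and divide by OD600.
5. Within each format, calculate R = normalized treated signal / normalized control signal, with a confidence interval. Percent reduction is 100 × (1 − R).
6. Compare R across formats, and then compare the controls. Lower control production in wells suggests that the plate is limiting.

If both intervals exclude a meaningful change, she can report no substantial effect under the named conditions. If the formats disagree, she should report both and run dose responses in the responsive one. Without further work, her claim must say "in microplate cultures."

Evidence for such masking is thin and comes from P. aeruginosa, so her isolate may behave differently. Vessels also differ in mixing, compound dispersal and sorption to plastic. Before blaming oxygen, she should vary the fill in identical flasks and ideally measure dissolved oxygen.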